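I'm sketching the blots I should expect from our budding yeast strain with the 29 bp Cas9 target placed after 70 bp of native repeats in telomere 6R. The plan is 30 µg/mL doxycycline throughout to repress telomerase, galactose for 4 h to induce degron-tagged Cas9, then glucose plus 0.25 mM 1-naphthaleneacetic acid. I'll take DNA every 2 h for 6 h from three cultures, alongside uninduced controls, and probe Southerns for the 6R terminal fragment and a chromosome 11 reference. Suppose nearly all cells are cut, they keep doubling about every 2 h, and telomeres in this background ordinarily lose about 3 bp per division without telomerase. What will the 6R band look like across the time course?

I'd expect the broad native 6R band to give way to a smaller, sharper one, since Cas9 cuts at the same position in every cell. If the starting tract is roughly 300 bp, the drop will be a couple of hundred base pairs. Three divisions then remove only about 9 bp more.

Could the blunt end behave differently, though? Without an overhang it initially offers Cdc13 nothing to bind, and if it were resected like an ordinary break, the band would fade or smear. But leading-strand replication routinely makes blunt telomeres, which cells process into overhangs. Your 70 bp also accommodates roughly four Rap1 molecules, enough to restrain extensive resection. Trimming the leftover target sequence might cause a small, one-time shift, but hardly a different pattern.

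So the simple sketch holds. You should see a compact, shortened band that persists through 6 h and creeps down by roughly 10 bp, which may be barely resolvable, with no appreciable upward smear. Uninduced 6R stays long and broad, and the chromosome 11 reference stays put.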